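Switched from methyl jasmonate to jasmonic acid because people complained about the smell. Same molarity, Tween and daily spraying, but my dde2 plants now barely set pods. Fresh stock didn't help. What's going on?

Sprayed jasmonic acid restores fertility much less reliably than methyl jasmonate, probably because too little reaches the anthers inside closed buds. The methyl ester crosses the cuticle readily, and its vapour reaches buds that the spray misses. The free acid is barely volatile and mostly charged above pH 5, so fresh stock wouldn't help.

The simplest fix is to go back to methyl jasmonate, but dab it onto the buds in a fume hood and leave the plants there under a dome for a few hours. Air them before returning them, and there should be little smell to complain about.

If you have to use the acid, test on a few plants first, since even a stronger dip may not match the ester. I'd consider these causes, in order:

1. Uptake is too low. Try two to four times your present concentration, up to about 2 mM, in 5 mM MES at pH 5.5. Avoid tap water or neutral buffer, which leave almost all the acid ionised.

2. The liquid isn't reaching the right buds. Only those shortly before opening respond, and coverage matters more without vapour. Dip each cluster for a few seconds or pipette 5 to 10 µl into its centre, then cover for two hours to slow drying. If it beads up, replace the Tween with 0.01% Silwet L-77.

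3. The plants or conditions changed at the same time. Heat or drought can prevent seed set despite treatment, so check whether nearby wild types are setting well, and aim for 20 to 22 °C.

To separate these, treat three plants each for five days with your current spray, the same solution as a dip, the stronger buffered dip, or your old methyl jasmonate recipe. Keep that last group well apart, because its vapour can rescue neighbours. Tie a thread just below the unopened buds on day one, and look for elongating siliques above it after seven to ten days. If dipping alone works, it was coverage, and if only the stronger dip matches the ester, it was uptake. If only the ester works, stay with it. If even the ester fails, look at the plants and growth conditions.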